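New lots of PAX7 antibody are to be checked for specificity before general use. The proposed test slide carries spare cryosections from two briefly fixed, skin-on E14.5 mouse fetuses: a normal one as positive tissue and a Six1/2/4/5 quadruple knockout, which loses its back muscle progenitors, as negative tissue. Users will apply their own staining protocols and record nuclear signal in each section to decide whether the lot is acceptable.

1. **Do not assume that the mutant is negative.** Its progenitors are drastically reduced at E14.5, but some remain. Citrate retrieval can miss cells that cold acetone reveals, so a good lot could be blamed for real staining. This difference is known only from anecdote, so test your blocks.
2. **Select identically prepared fetuses.** Unequal skin handling or fixation could itself change the signal.
3. **Compare treatments with a trusted lot.** Give adjacent sections pH 6 citrate (15 minutes at 95°C, 20 minutes of cooling), acetone (10 minutes at −20°C, 10 minutes of air-drying), or both. Block in 0.5% Triton with 5% horse serum. This separates treatment effects from lot effects.
4. **Include no-primary sections.** They expose background that could pass for additional nuclei.
5. **Confirm blank tissue with an independent progenitor marker.** Dim cells can escape every treatment.
6. **Compare old and new lots under the best treatment, applied to both genotypes.** If the trusted lot or the independent marker finds cells in the mutant, choose another negative tissue.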